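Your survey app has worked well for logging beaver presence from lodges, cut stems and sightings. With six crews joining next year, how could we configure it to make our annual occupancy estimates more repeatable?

The biggest gain would come from organising records around visits to fixed sites, so that every survey is logged even when crews find nothing. Occupancy models need those non-detections to separate changes in beavers from differences between crews. The exact settings will depend on your app version, but this is the setup I'd aim for.

Preload permanent reaches with IDs chosen from a list, using a standard length such as 500 m or 1 km. Select them randomly or by habitat strata, including places with no known beavers. For each visit, require the crew, start and end times, distance covered, banks searched, foot or boat access and water level, with a GPS track if available.

Make lodges, cut stems and sightings separate required fields, each offering "detected", "not detected" or "not searched", with no default. Ask for a photo and a fresh or old classification for signs. Lodges and cuts persist for years after beavers leave, so count only sightings and fresh evidence, such as pale cuts, new mud or a fresh food cache. Old cuts can still pass for fresh, and muskrats for beavers, so require a "certain" or "uncertain" grade for each detection, using fixed rules. A newly mudded lodge with a fresh cache might be certain, and a possibly repaired lodge or glimpsed swimmer uncertain.

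Schedule three visits per reach within the same four to six weeks each year, ideally after leaf fall and before ice. Rotate crews and keep earlier results hidden, since knowing where a lodge is inflates detection. If that's too costly, use two independent visits, or repeat a random subset when wide coverage matters most. For remote reaches, two observers recording separately on one day saves a trip. Include crew, effort and water level as detection covariates, and report the result as reach use if territories span several reaches.

Give each sign type its own true and false detection probabilities, since mistaken records can inflate occupancy and turnover. Certain records let the model separate the two rates, provided you have enough and they really are right, so refit with stricter grading as a check.

Before the season, have all six crews independently survey the same few reaches offline, resolve their disagreements, and then freeze the form. Check that an empty survey appears as a row in the export. If it doesn't, keep a separate visit log linked by reach ID and date.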